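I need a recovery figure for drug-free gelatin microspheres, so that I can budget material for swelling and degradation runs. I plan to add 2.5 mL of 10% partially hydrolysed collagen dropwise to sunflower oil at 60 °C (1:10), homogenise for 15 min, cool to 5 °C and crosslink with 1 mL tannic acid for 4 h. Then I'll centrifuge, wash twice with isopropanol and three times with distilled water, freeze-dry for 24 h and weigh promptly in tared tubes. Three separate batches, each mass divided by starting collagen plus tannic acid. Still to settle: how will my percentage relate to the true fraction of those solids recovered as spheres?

Each batch starts with 250 mg of collagen, plus the dry mass of tannic acid in the 1 mL added. Material lost on the homogeniser, fines that fail to pellet, and uncrosslinked protein or free tannic acid that washes out are all real losses, so the calculation is right to count them against recovery.

The figure would be inflated by anything else left in the tube. Sunflower oil is the obvious candidate, since there is about 25 mL of it and freeze-drying will not remove it. To add ten percentage points, roughly 25 to 30 mg would have to survive. Nearly all the oil is poured off after centrifugation, leaving perhaps half a gram around the pellet. Isopropanol dissolves a useful amount of oil at room temperature, particularly in the second wash, after the first has drawn out most of the water. With the pellet fully resuspended in about 30 mL each time, I would roughly expect 5 to 15 mg to remain. That is a few percentage points, which would not change how many batches I make.

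The water washes and freeze-drying then remove the isopropanol. Dried gelatin keeps a little bound water, but so does the starting powder, so these partly cancel, and prompt weighing limits further uptake from the air.

My percentage should therefore be a good working estimate of the true fraction recovered, probably high by a few points at most. I will report the mean and standard deviation of the three batches, and divide the mass needed for swelling and degradation by the lowest batch mass, rounding up, to get the number of batches to prepare.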